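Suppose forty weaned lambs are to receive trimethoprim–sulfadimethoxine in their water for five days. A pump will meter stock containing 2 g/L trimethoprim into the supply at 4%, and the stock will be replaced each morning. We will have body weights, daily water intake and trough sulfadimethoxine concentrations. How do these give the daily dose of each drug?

Each drug's target concentration is its nominal stock concentration times the pump fraction, which gives 80 mg/L for trimethoprim. If a fraction f arrives, then:

Dose (mg/kg/day) = f × target (mg/L) × intake (L/day) ÷ weight (kg).

Scaling from sulfadimethoxine by the labelled ratio assumes that both drugs share one f. Yet most trimethoprim can go missing while sulfadimethoxine is near target, making that estimate over ten times too high. This is known for one product in one water system. Precipitation is the likely cause, as trimethoprim dissolves to only about 0.4 g/L, although binding to pipes or biofilm remains possible.

Two unknown fractions require two measurements. Assay both drugs in several troughs before each renewal and 1, 4, 8 and 12 hours afterwards, and substitute measured concentrations for f × target.

Is weaker stock sure to fix delivery? No. Even a 10% pump needs 0.8 g/L, so any change requires fresh assays. Oral trimethoprim also barely reaches weaned lambs' blood. Unless the combination is essential, use sulfadimethoxine alone at a 10% pump setting and monitor the troughs for occasional large dips.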